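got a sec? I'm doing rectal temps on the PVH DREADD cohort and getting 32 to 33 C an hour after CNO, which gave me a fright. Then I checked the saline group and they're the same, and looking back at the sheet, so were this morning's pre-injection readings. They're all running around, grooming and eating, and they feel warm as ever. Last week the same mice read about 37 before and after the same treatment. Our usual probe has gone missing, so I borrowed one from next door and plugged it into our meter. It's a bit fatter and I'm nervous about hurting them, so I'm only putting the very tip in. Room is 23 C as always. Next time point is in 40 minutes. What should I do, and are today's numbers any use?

Your mice sound fine, and the probe is almost certainly too shallow. With just the tip in, you can read several degrees below core, which fits low values in both groups and before injection.

Before the next time point, check the probe in water at about 37 C against a trusted thermometer, since a borrowed probe may not match your meter. If it reads wrong, borrow their meter too. If it reads correctly and is a mouse probe, lubricate it, mark about 2 cm with tape, and ease it to that depth in one saline mouse until the reading settles. You should see around 36 to 38 C. If it's a rat probe or meets resistance, don't push. Find a mouse probe, or skip the time point.

Today's readings so far aren't usable as core temperatures, and you can't add a correction because the error varies with depth. Keep them on the sheet with a note. Good later readings can still be compared between CNO and saline, but you've lost the baseline and first hour, so I'd repeat the run after two or three days of washout, using one probe at a fixed depth.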